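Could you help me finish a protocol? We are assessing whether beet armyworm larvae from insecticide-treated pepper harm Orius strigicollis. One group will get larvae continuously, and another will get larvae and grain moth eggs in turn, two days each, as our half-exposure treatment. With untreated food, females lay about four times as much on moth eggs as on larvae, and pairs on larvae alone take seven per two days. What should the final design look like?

Treat the alternating group as roughly 15% exposure, and measure what it actually eats. Your fecundity figures show that larvae are much the poorer food. Bugs fresh from eggs seem able to bridge two days on reserves, so they take only about a third as many larvae as permanently hungry ones.

For planning, use 0.3 × 7, or about two larvae per pair per larval period. With larvae present half the time, relative intake is 0.3 × 0.5. This approximates dose if both groups empty their prey equally.

That factor may differ for your species, so run several pilot cycles. Offer twelve larvae per pair in both groups, count survivors at every change, log predator deaths, and subtract losses seen in predator-free dishes.

Add controls with eggs only, untreated larvae only, no prey, and eggs alternating with either untreated larvae or nothing. Begin half of each alternating group on eggs.

Keep continuous feeding as your worst case. Alternation may still cause harm, and a milder effect could simply reflect fewer larvae eaten.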